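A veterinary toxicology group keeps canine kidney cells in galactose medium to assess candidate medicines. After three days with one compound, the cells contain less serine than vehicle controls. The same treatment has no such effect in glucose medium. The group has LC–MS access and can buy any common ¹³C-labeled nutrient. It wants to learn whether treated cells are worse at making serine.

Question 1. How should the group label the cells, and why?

Answer 1. Add [U-¹³C₆]glucose straight into the galactose medium already on the cells, and extract only 10–30 minutes later. The tracer does not have to be the growth sugar. Glucose quickly labels 3-phosphoglycerate (3-PG), where serine synthesis begins, while a defect that developed over days can persist through a few minutes of exposure. Labeled glutamine puts little carbon into 3-PG even over days, and galactose enters glycolysis slowly. Replacing the medium would also disturb the cultures.

Question 2. What are the steps from plating to labeled fractions?

Answer 2. Grow treated and vehicle cultures in unlabeled galactose for the three days, seeding the slower group more densely so that harvest numbers match. In a pilot, find the lowest glucose dose that labels 3-PG well. Deliver it in a small volume of concentrated stock, with no wash. Quench separate wells at 10 and 30 minutes, using at least three per group at each time, and harvest unpulsed wells too. Measure 3-PG and phosphoserine by ion chromatography–MS and serine by HILIC–MS. Correct for natural abundance, then calculate each fraction as M+3 over the total of M+0, M+1, M+2 and M+3.

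Question 3. What would indicate impaired synthesis, and how far can the conclusion go?

Answer 3. The sign is lower phosphoserine and serine labeling despite substantial, similar 3-PG labeling. If the precursor fractions differ, dividing product fractions by the 3-PG fraction corrects for this approximately. Prefer 10 minutes if phosphoserine plateaus, and 30 if medium serine dilutes the signal.

The result describes how adapted cells route new glucose. It gives neither absolute flux on galactose nor the usual carbon source, and a defect that glucose reverses within minutes could be missed. Support for the approach is narrow, so check it in these cells: high 3-PG with low phosphoserine and serine in unpulsed wells supports a block that was already there.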